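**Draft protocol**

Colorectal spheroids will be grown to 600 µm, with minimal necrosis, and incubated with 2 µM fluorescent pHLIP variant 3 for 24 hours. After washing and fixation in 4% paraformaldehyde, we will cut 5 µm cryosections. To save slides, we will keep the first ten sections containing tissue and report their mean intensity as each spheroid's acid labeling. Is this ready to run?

**Comments**

The draft samples the outside of an object on the assumption that an externally applied probe is best seen there. When a probe is preferentially held in the interior, prolonged exposure can move the strongest signal to the least accessible place. Surface samples then capture mostly incidental sticking.

Ten sections take you only 50 µm in, through a layer that a non-inserting peptide labels about equally well. You would report apparent adsorption as acidity and leave the informative tissue in the block.

With this dose, time and size, expect a moderate rim, a trough roughly 50-100 µm deep and a much brighter core. Acid-dependent retention probably outweighs the limited penetration. Please revise before starting:

1. Add parallel spheroids treated for 24 hours with K-pHLIP, the non-inserting control.
2. Cut through to the equator and keep the widest 5 µm sections.
3. Replace the overall mean with background-subtracted intensity against depth, in 20 µm bins.
4. Locate the trough in your own profiles, since its position is known from only one line.
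5. Report as acidic the region beyond it where pHLIP rises and the control does not.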